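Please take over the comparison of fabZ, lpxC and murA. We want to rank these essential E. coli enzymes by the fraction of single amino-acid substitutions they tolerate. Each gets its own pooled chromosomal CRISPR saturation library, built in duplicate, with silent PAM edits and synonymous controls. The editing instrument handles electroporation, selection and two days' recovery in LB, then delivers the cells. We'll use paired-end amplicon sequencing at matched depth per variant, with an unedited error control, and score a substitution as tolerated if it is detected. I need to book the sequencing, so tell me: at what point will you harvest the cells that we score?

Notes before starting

Harvesting on delivery would be easiest, and two days sounds long enough to lose lethal edits. But what I need is doublings after editing, and hours in the instrument don't tell me that. Some go on recovery and selection, and some may be spent at saturation. PCR will amplify an allele from an arrested or dead cell perfectly well, and with detection as the score, a few residual reads earn the same credit as a healthy clone.

Would that carryover be equal across genes, leaving the ranking intact? I can't assume so. A newly edited cell lives on inherited enzyme for a while. LpxC is actively degraded by FtsH, whereas the others may last longer, and blocking peptidoglycan, lipid A or fatty acid synthesis leads to different degrees of lysis. Lethal alleles could therefore linger differently in each library. Duplicates would reproduce that bias, and the unedited control only measures sequencing and PCR error.

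Unequal editing efficiency troubles me less, because the synonymous controls will expose it and depth per variant is matched. Donor plasmids could masquerade as edits, but ordinary chromosomal primers outside the homology arms exclude them.

The real cost of growing longer is losing slow but viable mutants. Ten doublings would cut the share of nongrowing genomes about a thousandfold, while a mutant growing at eighty percent of the normal rate would fall only fourfold. Twenty or thirty would increasingly turn tolerance into a competition. A short, counted outgrowth is the sensible compromise.

I'll harvest after ten further population doublings in fresh LB, identically for all six libraries, keeping them exponential and transferring ample cells per variant. Sequencing can be booked for those pellets. I'm fairly sure this is safer than scoring at delivery, though the carryover may prove small. My one precaution is to include early stop codons in each library, so that known lethal edits show whether the dead have dropped to background before I rank anything.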